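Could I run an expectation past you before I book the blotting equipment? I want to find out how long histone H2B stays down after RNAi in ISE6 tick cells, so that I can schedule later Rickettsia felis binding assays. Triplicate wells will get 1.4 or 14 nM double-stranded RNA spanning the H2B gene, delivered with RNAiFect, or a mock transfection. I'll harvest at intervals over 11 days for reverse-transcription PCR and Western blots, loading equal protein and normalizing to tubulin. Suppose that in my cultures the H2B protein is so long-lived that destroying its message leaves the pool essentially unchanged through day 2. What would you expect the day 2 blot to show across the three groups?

A Western blot reports the protein present at harvest, whereas RNAi acts on the message. If the H2B pool is essentially unchanged through day 2, even efficient destruction of the transcript will not yet show on the membrane.

One concern is that long double-stranded RNA might disturb the cells regardless of sequence, which a mock transfection would not reveal. To alter this blot, however, it would have to remove existing histone or appreciably shift tubulin within 48 hours. Reduced H2B expression would be buffered by the same stable pool, and ticks lack the vertebrate interferon response, so a visible effect at these doses is unlikely. An unrelated double-stranded RNA matters more for the later binding assays. Dilution by cell division is another possibility, but ISE6 cells grow slowly, and substantial dilution would contradict the supposed unchanged pool.

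The day 2 blot should therefore show H2B bands of about equal intensity in the mock, 1.4 nM and 14 nM groups, with tubulin-normalized ratios near 1 relative to mock and no dose trend. The PCR may already show reduced message. That would indicate a lag rather than a failed knockdown, and binding assays should be scheduled around whichever later harvests show reduced protein.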